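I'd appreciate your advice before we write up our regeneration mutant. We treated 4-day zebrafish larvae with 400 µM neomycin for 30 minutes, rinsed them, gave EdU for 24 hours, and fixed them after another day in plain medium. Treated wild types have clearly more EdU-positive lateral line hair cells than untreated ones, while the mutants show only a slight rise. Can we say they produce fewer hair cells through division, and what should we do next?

Your exposure lasted 30 minutes, which puts the expected proliferative peak, around 12 to 21 hours after injury, inside your EdU pulse. Labeling from washout can mislead after something like 24 hours of gentamicin, where precursors probably finish copying their DNA while still in the drug. Your treatment left no time for that, and the rise in wild types confirms that you caught the response. Keep the protocol, and read the result as fewer surviving hair cells derived from precursors that replicated on that first day.

Next, I would find out why there are fewer.

1. Repeat the same pulse with chases of one and two days, and stain for cleaved caspase-3. A shortfall that widens with time may mean the new cells are dying.
2. Count hair cells in uninjured fish of both genotypes, since a neuromast that starts smaller usually rebuilds fewer.
3. Count survivors shortly after treatment, and subtract each group's mean from its final totals to measure regrowth independently of EdU.

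Use matching neuromasts throughout, with the larva as your unit of analysis.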